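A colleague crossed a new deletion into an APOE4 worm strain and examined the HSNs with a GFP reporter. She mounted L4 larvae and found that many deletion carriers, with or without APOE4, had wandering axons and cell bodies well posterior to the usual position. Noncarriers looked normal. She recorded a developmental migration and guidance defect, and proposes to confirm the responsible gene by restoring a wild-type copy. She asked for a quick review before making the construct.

The axons are already misrouted at L4, and the somas are displaced, so her developmental reading is sound. Crooked HSN axons get mistaken for guidance errors when they emerge during adulthood in APOE4 animals whose larval projections and soma positions were normal. Here the defect precedes adulthood and follows the deletion regardless of APOE4. She should make the rescue construct as planned, then compare soma position and the fraction of misrouted axons in coded L4 samples with and without the wild-type copy.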